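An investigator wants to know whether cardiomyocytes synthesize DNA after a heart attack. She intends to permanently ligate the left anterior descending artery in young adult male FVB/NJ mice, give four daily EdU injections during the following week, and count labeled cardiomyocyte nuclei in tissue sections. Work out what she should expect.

**How much labeling will she see?**
She will see almost none, roughly a tenth of the peak or less.

**Would that mean the cells never respond?**
No. EdU records only synthesis shortly after each injection, and labeling in this model peaks around days 12–15, after her course has ended.

**What should she do, and what will it yield?**
About 0.5% of border zone and 2% of infarct zone cardiomyocyte nuclei label at the peak. To capture it, she should inject 200 µg intraperitoneally each day on days 12–15 and harvest on day 17.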